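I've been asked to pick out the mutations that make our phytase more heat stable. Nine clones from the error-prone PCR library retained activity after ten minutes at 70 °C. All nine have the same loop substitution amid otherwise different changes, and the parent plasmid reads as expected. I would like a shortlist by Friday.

Nine out of nine only impresses me if ordinary library members lack that substitution. The parent read cannot tell me, since an undetected minority could have taken over during construction and then diversified. Today I will plate the unscreened stock on antibiotic alone, and tomorrow I will pick four colonies at random for sequencing. If they also have the loop change, it is probably inherited background, and my shortlist should favor the other mutations. I will still test it singly against a purified parent before calling it helpful or neutral.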